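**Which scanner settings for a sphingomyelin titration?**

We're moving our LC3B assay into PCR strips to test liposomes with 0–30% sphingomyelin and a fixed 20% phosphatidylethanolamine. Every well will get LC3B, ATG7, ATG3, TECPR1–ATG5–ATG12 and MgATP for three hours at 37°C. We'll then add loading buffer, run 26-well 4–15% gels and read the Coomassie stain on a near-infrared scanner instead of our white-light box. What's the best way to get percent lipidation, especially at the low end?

**Best answer**

Keep the scan unsaturated, but your sample preparation matters more. With ATG7 and ATP present, you get a soluble LC3B form at the same height as LC3B-II, and any scanner will add the two together. It needs no liposomes, so even a composition that supports no lipidation can look positive.

Give each composition a well lacking ATG3. That keeps the soluble band visible, whereas a blank without ATP wipes out both fast forms.

Hold off on the loading buffer. Move the reactions into ultracentrifuge tubes and pellet the liposomes (68,000 rpm for 15 minutes in a TLA100.1, for example). Take off all the liquid, bring pellet and supernatant to equal final volumes in loading buffer, and load the same volume of each. If a composition sediments poorly it will read low, so try a longer spin or flotation.

Your percentage is 100 × the pellet's fast band / every LC3B band in both lanes. Subtract that composition's no-ATG3 value, and plot what remains against sphingomyelin content.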